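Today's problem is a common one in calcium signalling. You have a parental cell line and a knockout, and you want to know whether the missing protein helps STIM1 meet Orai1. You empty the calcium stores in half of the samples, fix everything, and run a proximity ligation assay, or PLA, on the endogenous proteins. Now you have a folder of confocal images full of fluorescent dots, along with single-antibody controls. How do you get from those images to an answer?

Most of you would count the dots. But store depletion gathers these proteins at ER-plasma membrane junctions, and dots can grow without multiplying. Perhaps neighbouring amplification products merge, although that explanation is untested. A flat count therefore need not mean unchanged association.

Some labs do see counts rise, others do not, and nobody has established why. So your most important step is to check your own system. Before examining the knockout, measure count, area and intensity in stimulated and resting parental cells, your positive and negative controls. Commit to whichever measure separates them most reproducibly. That may well be count.

Here is the procedure, with settings that are sensible defaults rather than validated rules.

First, process compared samples together with identical amplification times, because amplification also changes dot size. Take unsaturated images with several pixels across the smallest dot. Select planes or project consistently, remembering that projection can fuse dots from different depths.

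Second, outline the cells without using the PLA signal, and subtract background.

Third, set one threshold for the experiment from the single-antibody controls, making sure resting dots survive. Area depends on threshold, so do not let the software choose one for each image.

Fourth, run Fiji's Analyze Particles inside each outline, with a minimum size to reject noise. Leave out watershed, circularity filtering and any tight size ceiling, which would split or discard enlarged dots.

Fifth, export count, total area and integrated intensity. Divide total area by count to get each cell's mean spot area in µm². A cell without dots has no defined mean.

Sixth, find the change on stimulation within each line, and compare those changes across independent experiments.

Finally, ask whether area and intensity agree, whether the conclusion survives nudging the threshold, and whether it fits measured calcium entry. Remember that area is a relative index of proximity and cannot tell you how many complexes formed.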